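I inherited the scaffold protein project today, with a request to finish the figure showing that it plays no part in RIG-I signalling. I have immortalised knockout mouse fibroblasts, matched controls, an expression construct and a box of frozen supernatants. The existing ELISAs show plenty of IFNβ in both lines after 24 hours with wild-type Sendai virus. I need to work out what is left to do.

I must try other stimuli before I label this figure. Wild-type Sendai can give equal interferon even when a contributing protein is gone, so more repeats could simply reproduce a false negative. I'll request established strains defective in the C or V antagonist and run them next to our stock, with one dose and shared harvest times. Newcastle disease virus will give me an unrelated trigger, and transfected in vitro-transcribed double-stranded RNA will give me one without viral proteins.

My readout is also too narrow. I can thaw those supernatants for IL-6 tomorrow, then check NF-κB binding to DNA if it is low. I want IRF3 dimers, but they won't tell me about IRF7. For that I'll track non-α4 IFNα transcripts and secreted IFNα, starting early because a transcript gap can reverse by 24 hours.

If something drops, I'll use the construct to attempt rescue under that same stimulus. I may find nothing, since the evidence for masking rests on a single adaptor. Meanwhile, my legend will claim only unchanged IFNβ under the conditions tested.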